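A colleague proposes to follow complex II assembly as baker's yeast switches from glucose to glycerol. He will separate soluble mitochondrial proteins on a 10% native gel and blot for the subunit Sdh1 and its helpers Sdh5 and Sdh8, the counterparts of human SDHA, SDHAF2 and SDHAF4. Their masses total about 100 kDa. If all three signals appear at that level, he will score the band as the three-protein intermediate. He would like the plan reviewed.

The scoring rule needs support. With the purified human proteins on 10% native gels, the trio runs about half again above its summed mass, while free SDHA, SDHA–SDHAF2 and an oligomer of SDHAF4 all sit near 100 kDa. If yeast follows suit, he would score overlapping species as one intermediate.

He should load purified Sdh1, Sdh5, a dilution series of Sdh8 and verified complexes beside the extract, run the gel cold, and blot whole lanes for each protein. If a complex is displaced, its measured position is the first guide to try. If free Sdh8 overlaps his band, he should delete SDH1 while keeping Sdh8 levels comparable. Signal that remains probably does not come from the complex. He should also test binding by co-immunoprecipitation.

"Will that definitely sort it out in yeast?" he asks.

No. Even the human results differ between labs, and cellular complexes can carry partners that the standards lack. The standards will show how his own gel behaves, so he should run them and score only bands for which position and binding agree.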